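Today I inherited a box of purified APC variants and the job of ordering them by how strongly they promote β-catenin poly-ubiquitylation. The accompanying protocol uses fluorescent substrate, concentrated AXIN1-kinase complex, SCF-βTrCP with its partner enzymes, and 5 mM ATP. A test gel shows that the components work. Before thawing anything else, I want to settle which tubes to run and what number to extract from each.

My instinct is to make the reaction as efficient as possible, but then AXIN1 and its kinases would do much of the work without APC, and good and mediocre variants would bunch together. I need phosphorylation to be slow enough that APC's help matters.

So CHIR-99021 goes into the shared master mix, ahead of ATP. Partly inhibiting GSK3 costs the no-APC reaction the most, and I can hope for about sixfold stimulation by wild type. For a true negative, I will leave out the AXIN1-kinase complex.

My opening guess is 5 µM for 30 minutes. That figure has little replication behind it, so I will scan 0 to 20 µM at 15, 30 and 60 minutes. I want the biggest wild-type-to-no-APC ratio with a readable denominator and substrate to spare. Changing ATP or kinase levels means scanning again.

From the β-catenin channel, I will take f as poly-ubiquitylated over total signal, counting short poly-ubiquitin chains too. Each variant gets [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], measured on three separate days at one common dose.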